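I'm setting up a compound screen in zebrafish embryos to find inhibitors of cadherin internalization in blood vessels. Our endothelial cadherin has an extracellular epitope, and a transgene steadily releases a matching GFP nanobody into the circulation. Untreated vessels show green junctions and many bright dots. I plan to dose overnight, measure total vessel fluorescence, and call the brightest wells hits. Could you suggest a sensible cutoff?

Those bright dots, in an embryo that never stops supplying nanobody, may be endosomes full of previously exposed cadherin. Acid and proteases need not erase that signal. If it dominates, a real inhibitor could darken vessels, and your cutoff would discard it.

First, measure background-subtracted fluorescence in dots and in membrane, including junctions, in untreated embryos. Check the dots against Rab7 and AP-2 to distinguish endosomes from surface clusters. Call the internal-to-surface ratio r. Once old internal label has cleared, complete inhibition dims the vessel unless surface signal rises at least (1 + r)-fold. The precedent comes from a worm neuron, so calibrate with a genetic endocytosis block in your fish.

If r is large, score dot density and total intensity separately, and shortlist compounds that lower both beyond vehicle variation. If r is small, brightening may work.

Finally, retest hits with a red cytoplasmic tag on endogenous cadherin, and check circulating nanobody. Compounds that suppress expression or secretion will also darken vessels.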